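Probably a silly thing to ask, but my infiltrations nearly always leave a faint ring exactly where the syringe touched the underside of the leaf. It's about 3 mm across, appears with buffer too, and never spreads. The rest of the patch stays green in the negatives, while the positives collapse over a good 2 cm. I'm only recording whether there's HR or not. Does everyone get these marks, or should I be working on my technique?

Yes, nearly everyone gets those rings. The syringe rim bruises the cells it presses on, and a 3 mm mark that appears with buffer and never spreads won't be confused with 2 cm of collapse. Keep scoring as you are, ignoring the contact point.

If you'd like fainter marks, support the leaf with a fingertip, press just hard enough to seal, and push the plunger slowly. Well-watered plants that have had a few hours of light usually take up liquid more easily because their stomata are open. For stubborn leaves, a tiny needle nick lets the suspension in with much less pressure.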